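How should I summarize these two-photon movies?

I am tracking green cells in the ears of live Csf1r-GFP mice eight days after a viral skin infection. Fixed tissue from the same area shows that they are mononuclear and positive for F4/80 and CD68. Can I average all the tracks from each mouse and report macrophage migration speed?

That average could assign another population's movement to macrophages. Ly6G+ cells, probably not of monocyte origin, can be green, F4/80+, CD68+ and mononuclear too, and can accumulate later than monocytes.

Their abundance across models is uncertain, so stain matched day-eight ears for Ly6C and Ly6G (clone 1A8). If few green cells are Ly6G+, go ahead. Otherwise, call your existing tracks "Csf1r-GFP+ cells" and distinguish the subsets in new movies. Imaging separate CX3CR1-GFP mice provides a useful comparison, because these Ly6G+ cells should be dark there.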